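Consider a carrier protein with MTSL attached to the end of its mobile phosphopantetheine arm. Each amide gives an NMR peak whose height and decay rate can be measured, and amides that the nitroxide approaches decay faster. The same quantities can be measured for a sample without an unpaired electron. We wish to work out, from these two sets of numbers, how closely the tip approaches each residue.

The paramagnetic rate is R₂(para) = R₂(intrinsic) + Γ₂, where Γ₂ scales with the average of r⁻⁶ and r is the electron-proton distance. Subtracting a reference gives

R₂(para) − R₂(ref) = Γ₂ + [R₂(intrinsic) − R₂(ref)].

We can drop the bracket when both samples explore the same conformations.

Peak height also scales with population. If the reference splits and the chosen component holds a fraction f, then, for similar linewidths,

apparent intensity ratio = true ratio / f.

With f near one half, the ratio doubles and the inferred distance is too long. The acetylated analogue ATSL can violate both requirements by confining the arm to two slowly exchanging states, splitting precisely the peaks with large Γ₂. Both states have the same mass.

We therefore want the smallest change that removes the electron's effect, which is adding one hydrogen atom to MTSL. Complete the paramagnetic measurements, then incubate that sample with fivefold excess ascorbate for two hours at 25 °C. Remeasure after checking pH and full peak recovery, and use this as R₂(ref). Since ATSL's failure is known from just one protein, test any reference for extra peaks against holo.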